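Dear student,

Something can be abundant and still escape detection, if the small part that your reagent needs is unavailable.

Malaria researchers meet this when they preserve mosquito guts in paraformaldehyde. One antibody against the parasite's surface then finds nothing, even in heavy infections, although it works on unfixed guts. Preservation probably changes the shape that it binds.

Biochemists meet it when a protein assembly holds together in detergent. An attached phosphate can stay invisible on the blot until long incubation in concentrated loading buffer separates the subunits. In each case, a blank reflects the condition of a binding site. Now consider your project.

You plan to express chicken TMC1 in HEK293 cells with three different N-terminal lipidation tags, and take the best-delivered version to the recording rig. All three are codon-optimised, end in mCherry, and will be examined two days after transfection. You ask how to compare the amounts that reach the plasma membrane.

Most people would choose biotinylation, but that also needs a small, available handle and undercounts without it. Your handles are extracellular lysines, and the concealment would come from the native fold or membrane, which you cannot dismantle while labelling intact cells. All three tags might seem to fail.

Surface mouse TMC1 is largely missed by this method, probably for that reason, whereas human TMC1 is readily detected. I can't tell you which the chicken protein resembles. Model your exact constructs, crossing off buried, membrane-adjacent and salt-bridged lysines. Use biotin only if some remain and a known surface version labels far above an ER-retained one. Without that assurance, quantify confocal overlap with EGFP-CAAX across independent transfections, then confirm your leader in isolated plasma membranes against the retained control.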